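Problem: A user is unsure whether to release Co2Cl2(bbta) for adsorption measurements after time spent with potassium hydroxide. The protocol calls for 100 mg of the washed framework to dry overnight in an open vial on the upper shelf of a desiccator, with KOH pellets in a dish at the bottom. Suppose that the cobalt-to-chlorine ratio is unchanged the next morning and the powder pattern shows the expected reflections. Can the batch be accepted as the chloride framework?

Diagnosis: The batch is acceptable, and the readings mean what they appear to mean.

KOH is a concern when Co2Cl2(bbta) is soaked in an aqueous solution of it to replace the bridging chloride. That treatment can produce significant Co(OH)2 together with the hydroxide framework, although the diffraction evidence is sparse and not all labs see the same thing. People doing that exchange should use 1 M aqueous ammonia and examine their product's powder pattern for the impurity.

In this protocol, the pellets sit in a separate dish. KOH is not volatile, so it takes up water vapor without ever reaching the powder. Whether the impurity comes from hydroxide pulling cobalt off the linker or from hydroxide precipitating stray cobalt, it requires contact between the base and the sample. There is none here, and the unchanged cobalt-to-chlorine ratio is just what simple drying should give.

Action: Keep the drying protocol as written. Label the batch Co2Cl2(bbta), activate it in the usual way, and release it for the adsorption measurements.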